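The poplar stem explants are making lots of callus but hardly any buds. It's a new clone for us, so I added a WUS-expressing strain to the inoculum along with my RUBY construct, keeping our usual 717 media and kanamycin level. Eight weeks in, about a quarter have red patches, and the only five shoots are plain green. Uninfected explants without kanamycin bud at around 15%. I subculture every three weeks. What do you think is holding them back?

My best bet is that the 717 media don't suit this clone. Only 15% bud even without infection or selection, while the red patches show that DNA is getting in.

1. The hormone balance probably favours callus. Shorten callus induction to 7 to 14 days, then compare your shoot medium with 0.05, 0.2 and 0.5 mg/L thidiazuron, with little or no auxin. Move buds to about 0.1 mg/L BAP to elongate, since thidiazuron stunts them.
2. WUS may be missing the red cells, or staying on and preventing normal shoots. Compare RUBY alone with 9:1 and 1:1 RUBY to WUS mixes. If the helper makes budding worse, drop it or use an inducible version. If it makes no difference, check its promoter, since WUS from a separate strain must reach neighbouring cells. A weak one may be worth swapping for a strong one, though the benefit is uncertain in poplar.
3. Kanamycin may need adjusting. The green shoots are probably escapes, although PCR would reveal silent or partial insertions. Test uninfected explants at 0, 25, 50 and 100 mg/L, and use the lowest dose that blocks buds.

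Run the media comparison first on uninfected tissue, including leaves and petioles, which may respond better. Meanwhile, cut out your red sectors, spread them across the same media and subculture fortnightly. If only the darkest ones stall, heavy pigment production may be a burden, so keep the pink ones too.

Include 717 as a control in the next infection, and fall back on it if the clone isn't essential.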